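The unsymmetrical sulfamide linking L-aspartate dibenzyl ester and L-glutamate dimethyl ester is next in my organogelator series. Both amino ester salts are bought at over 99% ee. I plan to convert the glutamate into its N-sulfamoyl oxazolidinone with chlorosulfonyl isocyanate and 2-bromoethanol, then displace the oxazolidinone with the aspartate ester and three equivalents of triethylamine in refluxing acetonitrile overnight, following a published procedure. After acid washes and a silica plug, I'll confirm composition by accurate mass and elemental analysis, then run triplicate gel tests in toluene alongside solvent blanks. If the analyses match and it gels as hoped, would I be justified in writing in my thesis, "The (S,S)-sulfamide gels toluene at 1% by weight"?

The sentence claims a composition, a gel and a configuration, so let's see what supports each. Cyclisation with loss of an alcohol would change the formula, and appreciable leftover salt or oxazolidinone should upset the elemental analysis. Triplicates and blanks seem fine for showing that the material in the vial gels toluene.

That leaves (S,S), which rests entirely on the starting bottles. Does their purity carry through? The displacement happens at sulfur, so it needn't disturb either stereocentre. But both centres carry a hydrogen next to an ester, and they spend a night at about 82 °C with excess triethylamine. Aspartate diesters are particularly vulnerable to base, and sulfonylating the nitrogen adds electron withdrawal. Deprotonation at NH may offer some protection, but I can't count on that with such a weak base, and a published procedure doesn't establish retention for this pair.

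Would you notice partial epimerisation? The epimers have exactly the same mass and elemental composition, and they would probably travel together through acid washes and a silica plug. Every planned check could pass on a mixture.

And would a mixture matter? Gelation depends on how molecules pack, so a diastereomer could weaken the network, or it could frustrate crystallisation and produce a gel where pure (S,S) would simply precipitate. Getting the hoped-for gel therefore can't vouch for the stereochemistry.

Fortunately, inversion at either centre gives a diastereomer, which ordinary HPLC or NMR may distinguish, provided you know the signals resolve. A small batch from racemic aspartate ester would show that, and it covers both epimers because they are mirror images. If single inversion is negligible, double inversion should be rarer still.

So the sentence wouldn't yet be justified. Measure the diastereomer ratio of your gel-test batch against that reference, and write "(S,S)" once the material that gels proves essentially a single diastereomer.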